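How many things can one band hold? On a native activity gel, EGFP-tagged SOD1 enzyme overlaps the untagged SOD1 of its mouse host cells, since charge and shape can offset added mass. The tagged enzyme then looks more active than it is.

In reverse transcriptase assays, a band taken to show jumping to a chosen template can also contain products of jumps between copies of the starting one. Sequencing tells them apart. In each assay, an unplanned species swells the signal of the intended one.

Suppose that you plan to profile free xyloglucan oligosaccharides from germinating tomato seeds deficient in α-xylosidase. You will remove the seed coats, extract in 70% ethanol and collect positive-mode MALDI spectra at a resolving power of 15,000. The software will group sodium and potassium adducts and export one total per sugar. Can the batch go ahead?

Grouping relies on spacing alone, so any species at the right distance joins the total. The potassium adduct is your intended signal, and an oxidized sodium adduct, only 0.021 Da away, is the possible extra occupant. Separating them takes resolving power above 50,000, so your totals could overstate unmodified sugar.

Substantial oxidation occurs in germinating Arabidopsis seeds lacking this enzyme. In tomato it is only a suspicion, but check before accepting potassium:

1. Process an unmodified standard beside the seeds to reveal oxidation during handling.
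2. Run both by high-resolution negative-mode LC-MS/MS.
3. Search for every deprotonated sugar and a partner 15.995 Da higher, such as 1061.341 and 1077.336.
4. Fragment each partner. A 136 Da loss replacing 120 Da locates the oxygen on the reducing-end hexose.
5. Integrate confirmed forms separately, and keep assignments without usable fragments tentative.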